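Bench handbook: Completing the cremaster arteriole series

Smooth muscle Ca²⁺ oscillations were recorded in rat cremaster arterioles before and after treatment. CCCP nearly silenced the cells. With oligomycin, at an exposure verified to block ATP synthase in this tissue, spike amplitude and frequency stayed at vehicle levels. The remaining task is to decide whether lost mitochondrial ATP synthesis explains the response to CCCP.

Oligomycin can mislead when it inhibits oscillations, because it may do so through reactive oxygen species and merely resemble ATP loss. Here it left spiking intact. There is no oligomycin inhibition for an antioxidant to relieve, so read the control in the ordinary way.

1. Calculate 1 − after/before for amplitude and frequency, so that each vessel serves as its own reference.
2. Summarize by animal and report confidence intervals against vehicle, because neighbouring cells are not independent.
3. Conclude that lost mitochondrial ATP synthesis is an unlikely explanation, since oscillations continued with the synthase blocked.
4. Add 1 µM CCCP with oligomycin present. CCCP alone can drain ATP by reversing the synthase, and continued inhibition with both drugs argues against that route.
5. Use TMRE to confirm that only CCCP depolarizes mitochondria, because depolarization is now the leading explanation. State that ATP itself was not measured.

Laboratories disagree about how oligomycin affects oscillations, so check its effect afresh whenever you change the tissue, temperature or pressure.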